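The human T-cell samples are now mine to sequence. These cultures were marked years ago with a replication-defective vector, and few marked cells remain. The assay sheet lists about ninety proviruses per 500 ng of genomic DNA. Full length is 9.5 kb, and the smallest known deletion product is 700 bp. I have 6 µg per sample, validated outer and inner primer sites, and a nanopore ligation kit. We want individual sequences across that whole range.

I need enough DNA for ligation without losing the long proviruses. On paper, gains of 1.9 and 1.5 per cycle give short products a ten-thousandfold lead after forty cycles. But I would be inventing those gains and ignoring the schedule. With brief rounds separated by cleanups, I should expect bands throughout the range, probably because reagents are renewed and primer artifacts removed. I will try that before sacrificing material to size fractions.

1. I will set up six independent 50 µl LongAmp Taq reactions, each with 500 ng and outer primers, run six cycles, and clean with 1.0× beads.
2. Two cycles with nested primers will put unique molecular identifiers (UMIs) and universal tails on both ends. Cleanup uses 0.9× beads in a buffer favoring fragments above 1.5–2 kb, so I must watch for my smallest product later.
3. All tagged material goes into ten cycles with universal primers, extending for ten minutes at 65°C.
4. I will clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix, repeating until four rounds are done. This is the step I must not shorten into one long run, which risks too little product.
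5. I will check a gel, remembering that brightness reports mass, and calculate ligation input as fmol ≈ 1,515 × ng / mean bp.
6. After sequencing, I will use a length filter that admits 700 bp, group by UMI pair, and discard chimeric pairings. I want about 15 reads per consensus.
7. Pre-amplification gives one provirus several UMIs, so I will merge similarly sized sequences above 99.5% identity. Only recurrence in separate reactions shows multiple originals.

I expect roughly ten recovered copies per reaction. The evidence behind this schedule is modest, so I will compare deduplicated lengths with a small limiting-dilution set and fractionate if long forms are missing. Agreement will not prove unbiased abundance, since both approaches can miss long templates.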